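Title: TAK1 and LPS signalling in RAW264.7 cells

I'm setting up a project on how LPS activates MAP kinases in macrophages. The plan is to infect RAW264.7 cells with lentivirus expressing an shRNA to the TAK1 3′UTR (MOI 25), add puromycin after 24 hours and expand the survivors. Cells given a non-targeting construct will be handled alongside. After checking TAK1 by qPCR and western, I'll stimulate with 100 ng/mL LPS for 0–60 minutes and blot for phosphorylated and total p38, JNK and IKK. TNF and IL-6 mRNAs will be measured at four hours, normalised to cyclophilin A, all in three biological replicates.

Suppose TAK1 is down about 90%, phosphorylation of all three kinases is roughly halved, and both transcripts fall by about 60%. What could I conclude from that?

If I follow one of these macrophages, it first meets a heavy dose of virus, then puromycin, then days of division. The virus may provoke an interferon response, but that should fade during expansion, and control cells share the experience.

Meanwhile, its TAK1 dwindles. Since TAK1 restrains RIPK1-dependent death, I wonder whether LPS and the cell's own TNF will kill it before harvest. Death would have to be early and extensive to explain halved phospho-to-total ratios within an hour. That seems unlikely in a cell that expanded successfully and retains half its signalling. The four-hour samples are more exposed, so I'd check viability then, although cyclophilin A normalisation largely corrects for simple cell loss.

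The cell also experiences whatever else this hairpin silences, which the non-targeting construct cannot mimic. Coordinated loss of three known TAK1 outputs makes that a less likely explanation, and re-expressing TAK1 without its 3′UTR would settle it.

I'd conclude that TAK1 is needed for full LPS-induced p38, JNK and IKK activation and full TNF and IL-6 mRNA induction in these cells. I wouldn't call the remaining response TAK1-independent, because 10% of a kinase can sustain considerable signalling through an amplifying cascade.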